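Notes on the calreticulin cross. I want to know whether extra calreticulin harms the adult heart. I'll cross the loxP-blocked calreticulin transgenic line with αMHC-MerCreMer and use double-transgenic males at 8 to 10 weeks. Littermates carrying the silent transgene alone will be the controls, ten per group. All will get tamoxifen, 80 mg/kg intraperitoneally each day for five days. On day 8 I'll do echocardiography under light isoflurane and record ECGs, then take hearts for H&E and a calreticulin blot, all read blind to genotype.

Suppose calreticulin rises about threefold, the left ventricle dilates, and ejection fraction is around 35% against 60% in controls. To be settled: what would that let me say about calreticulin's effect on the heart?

This result would not let me say that calreticulin harms the heart. It would show that inducing the double transgenics raises calreticulin and causes dysfunction, but Cre activation alone could account for the dysfunction.

Tamoxifen-activated MerCreMer can itself cause dilation and a marked fall in ejection fraction, with no loxP target present. My regimen totals 400 mg/kg, well within the range where this is expected, and day 8 is only three days after the last dose, around when the effect is strongest. A fall from 60% to 35% is a plausible size for it. The controls receive tamoxifen but have no Cre, so they cover only the drug's own effects. Blinding cannot separate the two causes, and the blot only confirms that induction worked.

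I need to add αMHC-MerCreMer littermates without the calreticulin transgene, given identical tamoxifen, and make them the main comparison. The same cross should supply them. I should also pilot a lower dose, roughly 20 to 40 mg/kg for fewer days, and check that calreticulin still rises. Echocardiography should be done at baseline and again four to six weeks after dosing, when the acute Cre effect has usually subsided, with hearts collected then.

If the double transgenics have dilated, weak ventricles at that point while the Cre-only mice are normal or clearly less affected, I can attribute the difference to extra calreticulin.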